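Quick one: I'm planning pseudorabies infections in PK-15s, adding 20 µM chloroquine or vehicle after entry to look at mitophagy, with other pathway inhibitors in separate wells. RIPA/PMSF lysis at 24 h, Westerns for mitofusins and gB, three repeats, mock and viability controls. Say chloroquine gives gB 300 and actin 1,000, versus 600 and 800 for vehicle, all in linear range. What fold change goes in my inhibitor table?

Within the linear range of a Western, band intensity is proportional to the amount of protein in the lane, and actin corrects for differences in loading and transfer. So you divide gB by actin in each lane, then divide the treated ratio by the vehicle ratio from the same blot.

Chloroquine gives 300/1,000 = 0.30, and vehicle gives 600/800 = 0.75. The fold change is 0.30/0.75 = **0.40 relative to vehicle**, which is a 60% reduction in gB, or 2.5-fold lower. The raw gB bands alone would give 0.50, understating the drop because the chloroquine lane has more material in it.

You might wonder whether chloroquine could be lowering gB by another route, such as increased proteasome activity. That would matter for a claim that blocking mitophagy caused the drop, but this table records what each compound does to gB levels. The ratio is 0.40 whichever route is responsible, so there is nothing to correct for. Adding the drug after entry keeps an entry block on the inoculum out of the comparison, and your viability controls will show whether the cells tolerated the dose.

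Enter it as "Chloroquine, 20 µM, added after entry: gB/actin at 24 h, 0.40 (vehicle = 1.00)." When you have all three repeats, calculate the fold change for each against its own vehicle, and report the geometric mean with the individual values or their range. Do any statistics on the log ratios, so that a halving and a doubling carry equal weight. Treat the other inhibitors the same way, each against its matching solvent, and the rows will be directly comparable.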